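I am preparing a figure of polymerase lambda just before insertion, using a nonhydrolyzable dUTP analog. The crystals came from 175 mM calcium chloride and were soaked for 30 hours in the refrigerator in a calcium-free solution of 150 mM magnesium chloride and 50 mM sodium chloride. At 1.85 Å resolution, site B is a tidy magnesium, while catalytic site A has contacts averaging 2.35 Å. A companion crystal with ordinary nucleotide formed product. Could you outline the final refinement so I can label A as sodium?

A sodium label could misname a site that is still mostly calcium. Both ions fit your distances, and calcium can hold some 70-80% of A after a long, cold soak. Magnesium at B does not show that A exchanged. The companion's product is cumulative, so it cannot identify the resident ion either.

First, replace sodium with overlapping calcium and magnesium, initially weighted 0.7 and 0.3. Refine them apart from B, allowing at most one ion in total and matching B-factors roughly to the coordinating oxygens. Confirm that different initial weights lead to the same place, since the expected fraction is drawn from very few structures.

Next, estimate the scattering with a calcium-only model. If the site is full and the refined occupancy is p, its calcium share is approximately (18p − 10)/8. Thus 0.87 implies about 70% calcium, while 0.56 is compatible with none.

Finally, compute anomalous differences. A peak at A supports calcium, but a blank means little unless sulfur or phosphorus shows up. Keep sodium only if extra scattering is absent. Otherwise, label the figure with the approximate mixture.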